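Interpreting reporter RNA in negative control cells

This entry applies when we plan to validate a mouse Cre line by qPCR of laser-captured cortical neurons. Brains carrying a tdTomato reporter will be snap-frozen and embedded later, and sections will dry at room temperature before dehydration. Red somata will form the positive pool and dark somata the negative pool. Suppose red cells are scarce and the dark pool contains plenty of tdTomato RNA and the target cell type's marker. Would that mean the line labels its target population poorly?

That result would not establish poor labeling, because the dark pool may contain labeled cells that lost their fluorescence.

1. Review the handling first. Snap-freezing before embedding causes considerable tdTomato loss. Air-drying followed by ethanol and xylene also makes soluble GFP and mCherry undetectable in fresh-frozen mouse brain.
2. Pilot the existing reporter, since this job needs only somata. Embed tissue fresh, barely warm sections onto precooled slides, and keep them frozen. Then move them rapidly through 70%, 95% and 100% ethanol and xylene. Copy every step, because it is the complete procedure that can preserve tdTomato somata.
3. Air-dry and dehydrate adjacent sections from that block. The comparison shows how much section handling changes what you see.
4. Examine a brain perfused with paraformaldehyde before freezing. If it is also dark, troubleshoot expression and imaging first.
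5. Choose the preparation before judging the line. If air-dried sections from the freshly embedded block show distinct somata, use them. If neither preparation does despite confirmed expression, pilot a nuclear reporter or a transmembrane fusion such as ChR2-YFP. If only the sections kept frozen do, adopt that handling and collect both pools again.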